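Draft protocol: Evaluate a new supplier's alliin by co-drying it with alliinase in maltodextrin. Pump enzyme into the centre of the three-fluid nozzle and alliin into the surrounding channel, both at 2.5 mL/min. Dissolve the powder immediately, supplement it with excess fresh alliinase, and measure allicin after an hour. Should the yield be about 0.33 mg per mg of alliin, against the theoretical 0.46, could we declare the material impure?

Comments: Enzyme inactivation would not explain such a result, since you replenish the enzyme before measuring.

Notice, though, that the substance under test meets its catalyst before the assay begins. A sprayed drop keeps a liquid interior until late in drying, and small molecules readily diffuse into it. If an enzyme is waiting there, whatever it consumes will later look as though it had never been supplied.

Your centrally fed alliinase probably removes alliin in just this way. The layout lowers yield by more than a fifth, and fresh enzyme does not bring it back, so even excellent alliin could be condemned. Avoiding reaction in the dryer should decide the channels, ahead of protecting the protein.

1. Assay some undried alliin with excess enzyme, and judge the supplier on that.
2. For co-drying, move alliin to the centre and alliinase to the surrounding channel.
3. Use 3% maltodextrin in each feed, a 120 °C inlet and an outlet no hotter than 50 °C.
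4. Compare the product with a matching blend dried separately from the same lots, which a sound powder should equal.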